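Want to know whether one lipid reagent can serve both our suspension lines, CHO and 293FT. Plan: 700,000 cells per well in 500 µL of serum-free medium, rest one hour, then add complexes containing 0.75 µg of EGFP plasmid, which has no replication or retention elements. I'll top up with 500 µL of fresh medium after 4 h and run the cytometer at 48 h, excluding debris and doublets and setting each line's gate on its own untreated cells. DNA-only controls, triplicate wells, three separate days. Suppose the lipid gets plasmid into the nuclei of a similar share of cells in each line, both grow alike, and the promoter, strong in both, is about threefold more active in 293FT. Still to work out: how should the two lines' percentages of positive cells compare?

A cell scores positive once its EGFP exceeds its own line's autofluorescence gate. With a strong promoter, most cells with nuclear plasmid clear that gate comfortably, so extra activity mainly adds brightness.

Could 48 h miss late expressers? Nuclear entry occurs mostly within the first division or two, and EGFP matures in about an hour, so few will remain hidden. The plasmid cannot replicate, and waiting would dilute it similarly in both lines.

The percentages should therefore be similar, with 293FT positives roughly threefold brighter and perhaps slightly more numerous because a few dim cells cross the gate. By delivery, one lipid serves both lines.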